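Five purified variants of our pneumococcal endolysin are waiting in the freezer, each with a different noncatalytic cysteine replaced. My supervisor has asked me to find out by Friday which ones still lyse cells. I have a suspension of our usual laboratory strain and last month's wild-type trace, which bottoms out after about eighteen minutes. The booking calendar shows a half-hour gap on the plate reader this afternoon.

Half an hour would cover wild type, but it says little about a variant that waits eighty minutes before lysing. Such a protein could end up killing just as thoroughly, and I would have called it inactive. I need a slot of at least three hours, with room to overrun, since that guideline has little replication behind it and only my own plateaus can confirm it.

I'll match protein concentrations, start around OD 0.6, read every minute and shake briefly every five. I'll include cells without enzyme and duplicate the layout with 10 mM DTT, because reductant can change the delay.

Once control decay is accounted for, completed traces get fitted to OD(t) = A2 + (A1 − A2)/[1 + exp((t − t0)/τ)]. From the top and bottom levels A1 and A2, midpoint t0 and width τ, I'll calculate lag as t0 − 2τ and peak rate as (A1 − A2)/(4τ). Friday's slide will show both beside wild type.

I also need agar plates, because counting treated and untreated cells at one and three hours will test whether killing is merely postponed.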